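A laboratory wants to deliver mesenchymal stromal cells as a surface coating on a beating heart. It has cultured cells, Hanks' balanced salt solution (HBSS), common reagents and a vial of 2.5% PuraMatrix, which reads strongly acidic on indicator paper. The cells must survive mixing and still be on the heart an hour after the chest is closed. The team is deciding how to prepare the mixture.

**Why not follow the usual habit of neutralizing first?** NaOH clumps this peptide and increases cell death, probably because of the clumps.

**Would sonicating the clumps solve that?** Survival recovers, but the material leaves a beating heart within about an hour, even if it clings to a tilted slide.

**What should the team do?** Skip the base. Dilute the peptide to 1.6–2.0% in about 10% sucrose, then mix equally with cells in HBSS just before application. The resulting 0.8–1.0% gel stays put, and the cells tolerate its pH of 4–5 for an hour.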